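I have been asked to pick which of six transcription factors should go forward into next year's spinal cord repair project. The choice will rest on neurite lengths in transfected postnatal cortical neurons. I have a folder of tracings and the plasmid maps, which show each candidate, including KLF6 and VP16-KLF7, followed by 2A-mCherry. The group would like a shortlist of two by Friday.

My ranking is only fair if each construct preserves its factor's activity. VP16-KLF7 tolerates this linkage, but KLF6 can lose over half its effect, so I could discard a good candidate. I will leave KLF6 unranked until I retest it untagged, along with any apparent negatives. Each transfection gets four parts test or inert control plasmid to one part separate EGFP reporter, with total DNA matched. The penalty is not widely replicated, so I will include the linked version for comparison. The shortlist stays provisional until those neurons are traced.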